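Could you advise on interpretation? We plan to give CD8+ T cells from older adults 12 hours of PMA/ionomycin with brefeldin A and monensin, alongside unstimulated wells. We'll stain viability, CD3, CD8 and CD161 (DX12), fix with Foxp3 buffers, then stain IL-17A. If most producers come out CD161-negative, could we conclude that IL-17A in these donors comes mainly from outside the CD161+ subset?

Background is the usual worry with such a rare cytokine, but your unstimulated wells will measure that.

My concern is that the treatment eliciting the response comes before you identify the responders. Cells strongly affected by a treatment can stop giving the signal that gets them counted. In macrophage cultures, for instance, inflammatory stimulation ruptures responding cells, so whole-well fluorescence understates their oxidant production.

Your cells needn't die to be missed. PMA/ionomycin sharply reduces surface CD161, so producers from the positive subset land in your negative gate. You could credit the wrong population, and the conclusion wouldn't stand.

The protein is apparently internalized, and DX12 can recover at least part of the signal after your fixation. Take it out of the surface mix. Once the cells are fixed, permeabilized and Fc-blocked, add it with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C. Gate against a permeabilized fluorescence-minus-one control, and report surface plus intracellular CD161. If your claim concerns what the cells were before activation, sort them before stimulating.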